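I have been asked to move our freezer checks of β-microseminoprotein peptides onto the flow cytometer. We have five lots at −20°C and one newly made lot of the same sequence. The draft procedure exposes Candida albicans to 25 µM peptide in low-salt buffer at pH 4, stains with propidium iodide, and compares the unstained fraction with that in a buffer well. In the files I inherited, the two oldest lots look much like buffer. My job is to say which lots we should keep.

The cytometer can tell me whether cells were damaged, but it cannot tell me why a peptide did nothing. Calcium binds these peptides and blocks killing, and a buffer made without calcium does not strip off what is already bound. Stored material can look dead and then work again with EDTA, so the draft could have me throwing out usable stock. Trace calcium is only the inferred cause of that storage effect, and I cannot assume recovery will be complete.

Here is what I will do.

1. I will put about 10,000 cells in each well, in replicate, with matched volumes at pH 4.
2. Each lot gets wells with 25 µM peptide alone and wells with 25 µM peptide premixed with 25 µM EDTA. That premix is the essential change.
3. All lots will share buffer-only and EDTA-only wells, since the chelator can itself inhibit fungi. The new lot with EDTA will be my positive control.
4. After four hours at 37°C, I will stain every well identically and set gates with untreated and heat-killed cells. I will also plate a subset to check that dye exclusion tracks survival.
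5. I will calculate percent killing as 100 × (1 − treated live fraction / control live fraction). Peptide alone is compared with buffer, and the premix is compared with EDTA alone.
6. If a lot recovers, I will add 0.5 mM calcium chloride to one premix and 0.5 mM magnesium chloride to another. Only calcium should abolish killing.

The new lot sets the pass mark. Anything that passes either way stays, labeled if it needs EDTA, although chelator-free experiments must go by the peptide-only result. Failures get another try with 50 µM EDTA and a matching control. I will discard a lot only if it repeatedly fails with EDTA while the positive control kills and EDTA alone does not.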